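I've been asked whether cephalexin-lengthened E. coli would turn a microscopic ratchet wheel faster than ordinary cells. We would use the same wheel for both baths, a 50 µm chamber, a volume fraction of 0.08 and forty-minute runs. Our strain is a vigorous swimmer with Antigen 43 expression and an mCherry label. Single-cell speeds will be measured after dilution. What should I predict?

Variation between fabricated wheels is the familiar nuisance, but reusing one removes it.

I'm less comfortable assuming that equally good swimmers make otherwise equivalent baths. Modifying a component can change how it binds to its fellows, and testing components one at a time will never show it.

With these cells, cephalexin can bring much heavier Antigen 43-mediated clumping along with the extra length. No one has established why. Aggregates might jam the teeth or push on them together, so the error could go either way, and I'd draw a false design rule about cell shape.

I shouldn't promise a gain even without clumps. Sparse evidence says that doubling length weakens collective motion at this depth and matched volume fraction, though rotation need not follow it.

The first experiment, then, is to watch both baths for aggregation at 0.08 for forty minutes. Should Antigen 43 make them clump, I'll prepare both from Δflu cells, which lack the adhesin. The untreated mutant must reproduce its parent's collective motion and chemotaxis, and the lengthened mutant must swim normally and remain dispersed, before either goes near the wheel.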